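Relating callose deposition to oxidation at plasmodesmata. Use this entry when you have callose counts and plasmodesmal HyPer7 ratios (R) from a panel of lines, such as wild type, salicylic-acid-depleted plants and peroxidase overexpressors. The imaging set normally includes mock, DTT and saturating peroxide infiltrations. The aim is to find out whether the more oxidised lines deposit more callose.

1. Before correlating anything, reject DTT readings that are not below mock. DTT can oxidise HyPer7 in these backgrounds, so line-by-line calibration could reorder your lines.
2. Replace rejected minima using plasmodesmata-targeted ascorbate peroxidase, confirming that it lowers R against controls without it. Leave DTT out, because the combination can raise R.
3. If any line still lacks a minimum, label and use wild-type endpoints for all, provided maxima match.
4. Plot callose against 100 × (R − Rmin)/(Rmax − Rmin), then against raw R. A trend appearing only after calibration implicates the references.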